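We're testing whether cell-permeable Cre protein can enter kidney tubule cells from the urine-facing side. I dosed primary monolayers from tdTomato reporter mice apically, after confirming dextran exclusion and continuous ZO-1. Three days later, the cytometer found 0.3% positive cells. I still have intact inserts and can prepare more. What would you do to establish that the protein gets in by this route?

First, keep those inserts whole. Even sealed monolayers can support stray unpolarized cells, which cytometry mixes in and surface-only scoring favors.

Next, make confocal stacks with nuclear, outline and ZO-1 stains. Reslice through every tomato-positive cell in both vertical planes. Record members of the junctional sheet separately from cells atop it. Your rate is positive members divided by all members.

Finally, test whether the upper positives received Cre in the sheet and were then extruded. Extra overlying cells relative to untreated inserts, integrated positives at earlier fixations, and positives in apical washes would together support that.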